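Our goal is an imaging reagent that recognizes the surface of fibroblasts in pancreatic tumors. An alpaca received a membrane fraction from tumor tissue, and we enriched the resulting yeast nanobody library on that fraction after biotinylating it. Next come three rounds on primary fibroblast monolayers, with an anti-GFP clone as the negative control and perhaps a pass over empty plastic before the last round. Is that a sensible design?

Best answer: Begin all three rounds by absorbing the library on decellularized matrix from those fibroblasts, and measure how much sticks there. Tumor membranes can bring extracellular matrix along, so both immunization and enrichment may have favored clones against it. Your monolayers will supply matrix again. Plastic won't remove those clones, and they will outperform anti-GFP just as surface binders do.

Allow a week for preparation. Feed nearly confluent fibroblasts 500 kDa dextran sulfate for 4–6 days, after checking what concentration they tolerate. Lyse them briefly in 0.5% Triton X-100 with 20 mM ammonium hydroxide, without enzymes. Rinse well and verify that the deposit survived.

Give the yeast two hours on this deposit, then give the nonadherent fraction two hours on living fibroblasts. Block both plates beforehand and use PBS with 1% BSA at 4°C. After washing, expand only the cell-bound yeast.

For each plate, calculate output over input. You want the cell value divided by the matrix value to climb well above one, with cell recovery also beating anti-GFP. Experience with this approach is limited, so retest individual clones on both substrates.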